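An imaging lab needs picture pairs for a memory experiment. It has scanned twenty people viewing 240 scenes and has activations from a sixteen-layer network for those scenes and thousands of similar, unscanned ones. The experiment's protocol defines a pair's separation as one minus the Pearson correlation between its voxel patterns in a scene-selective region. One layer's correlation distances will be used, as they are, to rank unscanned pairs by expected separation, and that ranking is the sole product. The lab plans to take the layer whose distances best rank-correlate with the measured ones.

Each picture evokes one pattern across voxels and another across a layer's units, and there is no given pairing of units with voxels. Any match therefore needs a rule for comparing the two.

Regression learns weights and can suppress features the brain lacks. Representational similarity analysis compares distances without reweighting, so those features stay in. When the question is which layer corresponds to a region, neither rule is established as correct, and each can reliably pick a different winner. One then has to run both and compare their agreement with their separate reliabilities.

Here the intended use supplies the rule. Unweighted layer distances will stand in for a defined brain distance, so a layer whose extra features distort those distances really is worse for the job. The lab's usual procedure follows directly.

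1. The target is separation, so for each person and scene pair compute d = 1 − r, where r is the Pearson correlation between the two voxel patterns.
2. Each measurement contains noise, so average d over people.
3. The stand-in is layer distance, so compute the same quantity from each layer's activations.
4. Only the order of pairs will be used, so score layers by Spearman correlation with the averaged brain distances. Pick the highest on a training set of scenes.
5. Selection flatters the winner, so score it again on held-out scenes. Split by scene, because pairs sharing a picture are dependent.
6. Noise limits attainable performance, so estimate a ceiling by correlating each person's distances with the others' average, and compare it with the layer's per-person scores.
7. Bootstrap people to see how stable the choice is. Nearly tied layers will serve about equally well.

If held-out performance is adequate, the lab can rank the unscanned pairs with that layer. Whichever layer regression might prefer has no bearing on this ranking.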